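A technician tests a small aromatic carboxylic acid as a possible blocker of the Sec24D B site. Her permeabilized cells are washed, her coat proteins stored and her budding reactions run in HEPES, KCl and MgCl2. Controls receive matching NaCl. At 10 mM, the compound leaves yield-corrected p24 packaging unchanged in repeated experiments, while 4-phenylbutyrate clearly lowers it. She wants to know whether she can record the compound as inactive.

Budding data can understate weak B-site inhibition when buffer acetate competes for the site's carboxylate-binding arginines.

**1. When should that be suspected?**

Suspect it when acetate enters through the reaction buffer, final membrane wash, protein stocks or salt controls. The remedy is to substitute chloride.

**2. Does it apply here?**

It does not, because all four already use chloride. No buffer change or competition correction is needed.

**3. What should she record?**

She should record no detectable inhibition at 10 mM. The response to 4-phenylbutyrate shows that her assay can detect a weak blocker.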